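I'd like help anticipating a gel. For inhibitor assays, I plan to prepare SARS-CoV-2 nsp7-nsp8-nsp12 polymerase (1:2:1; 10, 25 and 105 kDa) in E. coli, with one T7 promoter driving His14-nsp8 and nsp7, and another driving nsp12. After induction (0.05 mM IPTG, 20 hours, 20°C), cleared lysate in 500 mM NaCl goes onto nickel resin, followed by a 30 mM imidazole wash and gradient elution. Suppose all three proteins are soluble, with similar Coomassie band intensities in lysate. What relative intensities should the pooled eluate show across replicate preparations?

Coomassie staining roughly follows mass, so a pure 1:2:1 complex would give nsp7, nsp8 and nsp12 intensities of about 10:50:105. Your lysate, however, contains similar masses of all three. Dividing by their sizes gives roughly ten nsp7 and four nsp8 molecules for each nsp12, ignoring the tag's mass.

Follow those molecules through assembly. Nsp12 is limiting and takes two nsp8 and one nsp7, leaving about two nsp8 and nine nsp7. Thus, even with perfect assembly, about half of the tagged nsp8 has no polymerase to join. It will remain as nsp8 alone, its oligomers or nsp7-nsp8 complexes.

Nickel resin captures all of these, and a 30 mM imidazole wash will not remove His14-tagged protein. Untagged nsp7 stays only if bound to a captured partner, so most of it flows through. Any nsp12 that fails to assemble or dissociates during washing is lost too, increasing the nsp8 excess. The gradient could partly separate species by tag number, but nsp8 dimers and nsp7-nsp8 tetramers carry two tags, just like the full complex. Recovering the ideal ratio would require discarding half the nsp8 selectively, which is unlikely in a pooled peak.

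You should therefore expect nsp8 to be consistently overrepresented, with a band about as strong as nsp12 or stronger, and a much fainter nsp7 band. A rough estimate for nsp7:nsp8:nsp12 is 0.1–0.4:1:1, compared with 0.1:0.5:1 for pure complex, with some variation from expression and pooling. Before inhibitor assays, add anion exchange to remove the species lacking nsp12, followed by size exclusion, and pool fractions approaching the expected ratio. Total protein in the nickel eluate would overestimate your polymerase concentration.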